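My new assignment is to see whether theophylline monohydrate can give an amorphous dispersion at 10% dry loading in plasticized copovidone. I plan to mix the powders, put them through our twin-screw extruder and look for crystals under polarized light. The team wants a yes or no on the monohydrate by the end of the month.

A failed powder mix wouldn't justify a no. Carbamazepine dihydrate becomes amorphous at 60 °C when kneaded into premelted Soluplus and vitamin E succinate, an advantage practitioners find preblending erases. Theophylline needs its own test. I'll melt my matrix first, cool it as torque permits, and add monohydrate just ahead of intensive kneading. My controls, at identical dry loading and settings, are downstream anhydrous drug and preblended monohydrate. If either is crystal-free and undegraded, I'll use it. If everything leaves crystals, I'll reduce loading and repeat. If only downstream monohydrate passes, I'll adopt it.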